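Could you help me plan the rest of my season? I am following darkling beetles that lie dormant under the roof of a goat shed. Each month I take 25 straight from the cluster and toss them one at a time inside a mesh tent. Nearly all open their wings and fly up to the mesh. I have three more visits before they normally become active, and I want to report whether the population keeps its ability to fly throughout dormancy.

Carry on tossing. That test becomes misleading when dormant beetles have working wings and muscles but do not react to being thrown, so that a population of fliers looks flightless. For species that avoid wetness, the remedy then is a wet earthen tile surrounded by water, which prompts them to escape by air. Your animals already fly when tossed straight from their dormant cluster, so the stimulus is doing its job and you have no reason to replace it.

At each remaining visit, pick 25 beetles at random and use the same tent, toss height and time of day. Count a beetle as flying when it moves under its own wing power, and report the number that flew out of the number tested. Add a visit after arousal so that the series covers the return to activity.

If flight continues at every visit, you can conclude that the population retained the ability across the months you sampled. Limit the claim to starting flight, since a trip across a tent says little about endurance.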